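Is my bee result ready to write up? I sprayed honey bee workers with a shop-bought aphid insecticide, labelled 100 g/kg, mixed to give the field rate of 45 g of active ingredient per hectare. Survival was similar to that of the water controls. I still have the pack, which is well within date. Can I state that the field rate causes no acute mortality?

Most people would recheck their arithmetic and sprayer calibration, but neither detects an understrength pack. If yours were a quarter short, you tested only about 34 g/ha. Data on such shortfalls are sparse, so have three portions of your pack assayed chromatographically against a certified standard. If it is weak, repeat the test using the measured content, analysing the stirred spray and weighing deposits on discs. Make your claim when measured concentration (g/L) times measured deposit (L/ha) reaches 45 g/ha. Until then, describe the rate as nominal.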